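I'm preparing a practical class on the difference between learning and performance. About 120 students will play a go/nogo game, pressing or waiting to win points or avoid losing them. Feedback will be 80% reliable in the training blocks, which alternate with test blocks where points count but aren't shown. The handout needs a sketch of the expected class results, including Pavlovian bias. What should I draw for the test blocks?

Calling a block a test suggests that it merely reads out what training put in. Yet this test works by withdrawing knowledge of results, and people acting blind may change how they use what they know. That change needn't fall equally on every kind of decision.

Here the cues keep their learned values while pressing loses its visible consequences. I can't deduce the direction from that, but the little evidence available points to less pressing for loss cues and hardly any change for win cues. If I drew a flat or shrinking bias, students could mistake a sound result for a failed practical.

I'll draw the bias about 40% larger without feedback, marked as approximate, with overall accuracy slightly higher. Underneath go the four conditions: go-to-win level, go-to-avoid down several points, nogo-to-win up a little and nogo-to-avoid up most. Students must plot those four before explaining the summary score. The answer key will accept both a reduced feeling of control and a general reluctance to press, and will say that the interaction alone can't choose between them.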